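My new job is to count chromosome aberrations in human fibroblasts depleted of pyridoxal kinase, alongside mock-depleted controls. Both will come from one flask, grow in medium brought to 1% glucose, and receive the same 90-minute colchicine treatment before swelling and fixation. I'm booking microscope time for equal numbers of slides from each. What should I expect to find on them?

Different culture histories could give different background damage, but starting from one flask rules that out. What I can't take for granted is the harvest. It relies on a response from living cells, and those cells are the very thing I'm altering. Whenever a perturbation can reach the machinery on which a preparation depends, the samples may come out unequally prepared, however evenly they were handled.

My harvest needs colchicine to dismantle spindles. In fly larval brains mutant for this enzyme, 1% glucose leaves about 40% of mitotic cells with spindles despite the drug, while wild-type cells lose theirs. The suspected reason is that microtubules become more stable as tubulin loses its terminal tyrosine, but that is unproven. I therefore suspect that my depleted cultures will show some anaphases and fewer usable spreads, which I could mistake for poor growth. I can't carry the fly percentage over to fibroblasts.

Before booking, I'll stain a coverslip from each culture for tubulin after colchicine, and count the mitotic cells that still have spindles. If there are essentially none, the ordinary harvest stands. Otherwise I'll test tyrosine at 1.7 mM throughout the glucose exposure in both cultures, allowing for what the medium already contains. In the fly brains this cuts resistance by about half with no detectable effect on breakage, and I'd need to confirm both points here. I won't improve the harvest with pyridoxal phosphate, which helps the flies' arrest but also suppresses the damage I'm meant to count.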